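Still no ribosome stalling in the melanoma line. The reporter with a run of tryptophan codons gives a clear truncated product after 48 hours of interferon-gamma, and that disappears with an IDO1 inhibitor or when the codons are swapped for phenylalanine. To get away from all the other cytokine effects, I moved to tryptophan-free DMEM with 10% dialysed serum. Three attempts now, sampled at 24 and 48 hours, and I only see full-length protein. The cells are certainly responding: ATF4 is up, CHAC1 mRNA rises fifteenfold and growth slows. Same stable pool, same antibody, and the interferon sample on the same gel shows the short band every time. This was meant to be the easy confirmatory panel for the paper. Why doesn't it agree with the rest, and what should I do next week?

Most likely the medium doesn't deplete tryptophan far enough. IDO1 keeps destroying it inside cells, whereas withdrawal leaves a trickle from protein breakdown and serum. That can induce ATF4 and CHAC1 and slow growth while still letting ribosomes finish, so those markers don't show that starvation is severe enough for stalling. Comparing tryptophan tRNA charging under both treatments would test this.

Next week, wash three times and compare 10% with 1% dialysed serum, refreshing after a few hours and sampling at 8, 24 and 48 hours. Include tryptophan add-back and your interferon control. Withdrawal might also suppress initiation, leaving mostly old reporter, so check puromycin incorporation. If it has collapsed, try 200 nM ISRIB.

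Medium alone may never be enough, so I'd also start expressing IDO1 without interferon, with and without inhibitor, as that makes the cleaner panel. Loss of the short band with repeated tryptophan supplementation would implicate depletion. If it persists, test kynurenine in your tryptophan-free medium.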